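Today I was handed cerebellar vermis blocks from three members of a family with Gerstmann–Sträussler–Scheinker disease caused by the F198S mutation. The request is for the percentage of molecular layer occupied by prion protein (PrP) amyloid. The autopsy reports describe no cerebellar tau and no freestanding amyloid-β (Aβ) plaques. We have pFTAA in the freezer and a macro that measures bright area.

My first thought is that, without tau, anything bright must be PrP. That does not follow. With this mutation, cerebellar cores can stain with thioflavin S yet stay dark with pFTAA, while a collar around them glows. The collar is probably Aβ, which can be there without freestanding plaques. My macro could collect collars and discard every core.

I need four adjacent sections per person, for thioflavin S, pFTAA, mid-region PrP and Aβ. Terminal PrP antibodies would miss the cores. I will spare the dye sections formic acid and add a known pFTAA-positive slide, so that darkness is interpretable.

I will mark thioflavin-positive, PrP-positive cores before opening the pFTAA images, then score centres and collars separately. The Aβ explanation rests on matching patterns in very little material, so I will double label any collars.

Unless pFTAA reproduces those cores, I will measure with thioflavin S, removing Aβ collars with both immunostains as guides. I will report 100 × confirmed core area / sampled molecular layer area, and list total PrP-positive area separately.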